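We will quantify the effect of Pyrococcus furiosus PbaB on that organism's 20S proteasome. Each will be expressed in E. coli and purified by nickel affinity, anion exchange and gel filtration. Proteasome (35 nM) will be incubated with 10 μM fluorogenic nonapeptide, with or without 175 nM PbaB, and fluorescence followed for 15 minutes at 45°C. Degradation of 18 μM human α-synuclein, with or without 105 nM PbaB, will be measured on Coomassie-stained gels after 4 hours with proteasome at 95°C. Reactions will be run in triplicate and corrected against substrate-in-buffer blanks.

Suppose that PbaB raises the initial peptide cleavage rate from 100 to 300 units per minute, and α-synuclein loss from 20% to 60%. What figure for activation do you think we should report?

Both comparisons look threefold at first glance, but I need to check that both are ratios of rates. The peptide result is, since 300 divided by 100 compares initial slopes. The α-synuclein result is a single endpoint after substantial substrate consumption. If loss is first order, the rate ratio is ln(0.4) divided by ln(0.8), or about 4.1. If the proteasome stays saturated, it is 3. One Coomassie time point cannot distinguish these, and the temperature and PbaB concentration also differ, so I wouldn't pool the assays.

Could the PbaB preparation be doing the cutting itself? Substrate-in-buffer blanks would not reveal a co-purified E. coli protease, and one could work at 45°C. However, it would have to survive three different purification steps and supply twice the proteasome's activity. The enhancement also appears at 95°C, where an E. coli protease should be inactivated rapidly, and PbaB is not itself expected to be a protease. Contamination is therefore an unlikely explanation for the pair of results, although a PbaB-only peptide reaction would be an easy confirmation.

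I also consider whether α-synuclein might disappear without being digested by the proteasome. The blank accounts for ordinary heat damage over four hours. Simple sequestration by PbaB is far too small, because the extra loss is about 7 µM against only 0.105 µM PbaB, and SDS would release bound protein anyway.

I would report threefold activation of initial peptide cleavage, specifying 35 nM proteasome, 175 nM PbaB, 10 µM peptide and 45°C. I would give the α-synuclein result separately, as an increase in degradation from 20% to 60% over four hours at 95°C. It supports activation towards a protein substrate, but would need a time course to carry its own figure for rate enhancement.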